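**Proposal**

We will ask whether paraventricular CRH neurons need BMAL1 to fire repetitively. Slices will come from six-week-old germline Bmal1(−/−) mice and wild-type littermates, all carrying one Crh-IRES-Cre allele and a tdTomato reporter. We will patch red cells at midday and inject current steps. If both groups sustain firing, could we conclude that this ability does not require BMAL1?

**Review**

One might worry that the insertion changes excitability, but it is matched between groups. I also considered that you would be interpreting a lack of effect, which misleads when cells escape an intervention and retain function. In Bmal1(fl/fl) mice, one copy of this driver can leave BMAL1 in these neurons and corticosterone rhythms intact, presumably through incomplete recombination. Results are mixed, so users of that cross should check by staining and, where needed, use two copies with homozygous Cre-only controls.

That problem requires Cre to be responsible for the deletion. Your mice inherit the null alleles in every cell, and Cre merely supplies colour. A neuron that it misses goes unrecorded, and every red mutant neuron lacks BMAL1. Keep Cre heterozygous, genotype as usual, and draw your conclusion for the labelled neurons.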